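An error bar calculated within one method cannot cover a switch to another. Researchers matching brain responses to layers of a sound-processing network can find the same best layer in separate groups of people, then get a different one by changing how similarity is scored.

Those dating evolutionary trees can obtain a narrow age range by resampling genes, then land well outside it after reassembling and realigning the same data. In both fields, an influential decision was made before the repeats began.

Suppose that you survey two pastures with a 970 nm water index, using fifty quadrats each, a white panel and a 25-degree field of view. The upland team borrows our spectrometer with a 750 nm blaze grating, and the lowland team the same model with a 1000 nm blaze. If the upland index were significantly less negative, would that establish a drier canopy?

Your quadrats, like those people or genes, all pass through one prior choice, here the grating. It could create, inflate or mask a pasture difference without weakening your apparent precision.

That result alone would be inconclusive. Different optics can offset 970 nm indices over wheat despite white referencing, and we suspect this extends to pasture. Here you can go beyond reporting both methods and measure a conversion. Read the same lush and dry quadrats simultaneously with both units, matching height, view, panel and smoothing. Correct one by the mean difference, or by Deming regression if differences trend, and validate on separate quadrats. Call the upland drier only if the remaining gap exceeds sampling and calibration uncertainty together.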